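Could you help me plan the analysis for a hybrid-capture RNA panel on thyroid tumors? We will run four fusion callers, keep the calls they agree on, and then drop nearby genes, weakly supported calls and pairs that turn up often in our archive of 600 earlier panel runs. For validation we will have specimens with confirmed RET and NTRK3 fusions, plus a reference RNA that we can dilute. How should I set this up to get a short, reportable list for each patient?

The detail that matters is that your archive gets the last word, after the callers have voted. A real fusion can look common among past calls and be deleted even though several callers found it. The evidence for this is one gene pair in a synthetic control, so your validation needs to show whether it happens on your panel.

1. Merge calls by gene pair, ignoring gene order. Three votes works with seven callers, but with four you should compare thresholds on your confirmed specimens. Avoid demanding unanimity, which loses real fusions.

2. Set the filters. Start by removing pairs found in over 10% of past cases, same-strand neighbors under 200,000 bases apart, and calls for which no caller has at least four reads. These values suit mixed pediatric RNA-seq, so check that your commonest real thyroid driver falls below the frequency cutoff.

3. Most importantly, list the known pathogenic pairs and let them bypass all three filters whenever at least two callers agree. Read thresholds sometimes remove real drivers too.

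4. Review listed pairs found by just one caller separately. Confirm these and all other rescued calls independently before reporting them.

5. Run your specimens and reference dilutions with filters off, filters on, and filters plus the exemption. For each lost fusion, look up its archive frequency, gene spacing and read support to identify the filter responsible.

6. If frequency removed it, list the pair and see which callers supplied its archived calls. If one dominates, try rebuilding the table from calls on which callers agreed. That repair is unproven, so retest every positive with the exemption off. If frequency removed nothing, keep the table, knowing that only the tested pairs are cleared.

Unlisted drivers remain exposed, and very dilute fusions can still be missed. Whatever the validation shows, use the archive filter only with the exemption in place.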